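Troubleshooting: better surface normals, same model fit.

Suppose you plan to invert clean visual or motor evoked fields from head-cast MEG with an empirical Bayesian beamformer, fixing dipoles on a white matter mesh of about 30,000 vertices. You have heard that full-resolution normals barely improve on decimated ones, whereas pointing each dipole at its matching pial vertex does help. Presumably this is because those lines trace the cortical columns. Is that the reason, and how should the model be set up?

The effect is real. In this kind of recording, neither full-resolution nor patch-averaged white-surface normals meaningfully improve fit over decimated normals. White-to-pial directions, called link vectors, improve it in nearly every participant. Undoing the distortion from decimation therefore costs effort and leaves the available gain untouched.

The reason is less secure than the effect. Columns need not meet the white or pial boundary at right angles, so links may well follow them more closely than normals do. But a dipole also stands for the summed current of an extended patch, and links could simply approximate that sum better. Either account would give a better fit, so the improvement cannot tell you which is right. The procedure is the same under both.

1. Reconstruct white and pial surfaces with one-to-one vertex correspondence. A standard 1 mm T1 scan is enough.
2. Reduce the pial mesh about tenfold, to roughly 30,000 vertices, using a routine that removes vertices and leaves the survivors in place.
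3. Retain exactly those vertices in the white mesh and copy over the pial triangulation. Take most care here, since decimating each surface separately destroys the pairing.
4. Put the sources at the white vertices, which give the best overall fit for evoked responses.
5. For each white position w and its pial partner p, set the orientation to (p − w)/‖p − w‖. Do not substitute a variational vector field, which also uses both surfaces but does not reliably help on the white one.
6. Recompute the lead fields and run the inversion.

When writing up, describe the benefit as better model fit, since a claim of better localization would need its own evidence, and offer column alignment as an interpretation. For the analysis you describe, leave the normals unrefined and switch to link vectors.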